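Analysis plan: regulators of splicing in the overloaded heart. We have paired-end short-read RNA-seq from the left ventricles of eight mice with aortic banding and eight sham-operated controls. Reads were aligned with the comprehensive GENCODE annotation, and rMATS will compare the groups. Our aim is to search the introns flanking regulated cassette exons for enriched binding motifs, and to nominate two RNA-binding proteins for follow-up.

The motif search requires exons that are truly both included and skipped in ventricle. Because rMATS takes candidate events from the annotation, isoforms from other tissues can lengthen its significant list with both real events and nonexistent ones. Shared reads are the likely, though untested, cause. A strict P cutoff leaves some false events, since it tests only whether counts change.

We will therefore run rMATS twice on the same alignments, using full GENCODE and a lightly pruned version retaining isoforms supported in either group. We will match events by coordinates, allowing path labels to swap, and flag calls unique to the full version.

Each exon entering the motif search must have both paths verified. We will use cardiac long reads where available. Otherwise, pooling both groups, we will require split reads on the skipping junction and on each inclusion junction separately. Flagged calls that pass will stay.

This filter is unvalidated, so we will report the unsupported fraction of significant calls for each annotation at several read minimums, and confirm key exons by RT-PCR.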